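A hasty reader, finding no clear target in an RNA capture experiment, might decide that the small molecule used as a probe has none. Yet a capture tag built into the probe can collect enough unrelated RNA to bury the target, probably because the tag or its linker binds RNA weakly.

Similarly, a microscopist may count every protein arriving at a tethered DNA molecule as DNA binding. But the dye marking the DNA can attract the protein's label, producing false events in exactly the right places.

Each label takes part in what it should merely report.

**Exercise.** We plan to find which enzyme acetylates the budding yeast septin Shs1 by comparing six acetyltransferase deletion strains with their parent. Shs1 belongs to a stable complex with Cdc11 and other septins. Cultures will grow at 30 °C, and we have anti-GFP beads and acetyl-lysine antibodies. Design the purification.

**Solution.** The beads require a fusion, and GFP, like the capture tag or dye, may change its carrier's behaviour. Those labels add background, whereas this one, for unknown reasons, removes signal when placed on Shs1. With the parent already faint, you could overlook the deletion that matters.

C-terminal GFP greatly reduces detectable Shs1 acetylation, and adding or removing a label after lysis is unnecessary when a partner can carry it. Make Cdc11-GFP in all seven strains, leaving Shs1 untagged. Wash in 300 mM sodium acetate with 0.5% NP-40, run a 7.5% gel, and compare acetylation per unit of native Shs1.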